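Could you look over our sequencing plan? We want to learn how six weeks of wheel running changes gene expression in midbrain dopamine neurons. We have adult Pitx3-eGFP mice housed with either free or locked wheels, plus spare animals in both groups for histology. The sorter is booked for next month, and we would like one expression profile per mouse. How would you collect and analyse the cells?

Most people would pool everything green, but that includes Dat-low neurons, about half of them non-dopaminergic. Dissociation and sorting can lift the Dat-low share from around a tenth to a majority, so altered recovery could masquerade as an exercise response.

Instead, index-sort and sequence single cells. Sum counts per mouse from clusters co-expressing Th, Slc18a2 and Slc6a3 (Dat), analysing Dat-low clusters separately. Use your spare animals to count GFP, TH and Slc6a3 overlap, including the midline, and compare sorted with tissue proportions in each group. The skew is not well characterised, so measure yours.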